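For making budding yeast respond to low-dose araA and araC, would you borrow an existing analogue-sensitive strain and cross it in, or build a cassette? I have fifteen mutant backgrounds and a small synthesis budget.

I would build one integrating cassette carrying human adenosine kinase (ADK) and deoxycytidine kinase (DCK). Fifteen transformations are less work than fifteen rounds of crossing and dissection, and they preserve your backgrounds. The main barrier for both drugs is the first phosphorylation. DCK activates araC but handles araA poorly, which is the reason for ADK. On suitable medium, the pair works without a foreign transporter.

- Borrow promoters and markers to save money. DCK is only about 0.8 kb and ADK about 1.1 kb, so codon-optimized fragments are cheap.
- Use different strong promoters, such as TDH3 for DCK and TEF1 for ADK, and different terminators to limit recombination.
- Target a neutral site such as HO with about 500 bp of homology on each side. Use natMX or hphMX if your deletions carry kanMX.
- Use defined medium without thiamine, adenine, uracil and leucine, repairing any ade2, ura3 or leu2 defects first. Omitting thiamine may help native uptake.
- Test the wild type first, using threefold dilutions from 1 mM to about 1 µM, alongside a cassette-free control.
- Once that works, transform the mutants, check both junctions by PCR, blot for similar kinase levels, and freeze two independent clones of each.

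Native uptake suffices in W303 on this medium, but may not in other backgrounds or rich medium, so leave room for a third gene. If responses are weak despite good kinase expression, test human ENT1, available in the widely shared BrdU incorporation plasmids, before finalizing the cassette. If only araC is weak, try more DCK expression, then deletion of the cytidine deaminase gene CDD1. Should that deletion help, make CDD1 your integration site and get both changes in one transformation.

Crossing is better if you can obtain a strain in your genetic background with demonstrated low-dose responses to both drugs and only one or two loci to follow. It is also the fallback for recombination mutants such as rad52, which integrate poorly: cross them to your validated cassette strain. For a quick pilot, the cassette on a CEN plasmid will do, with more variation between cells.

Before borrowing, check which kinase the strain carries. Standard BrdU and EdU strains use HSV thymidine kinase, which is no substitute for ADK and DCK here.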